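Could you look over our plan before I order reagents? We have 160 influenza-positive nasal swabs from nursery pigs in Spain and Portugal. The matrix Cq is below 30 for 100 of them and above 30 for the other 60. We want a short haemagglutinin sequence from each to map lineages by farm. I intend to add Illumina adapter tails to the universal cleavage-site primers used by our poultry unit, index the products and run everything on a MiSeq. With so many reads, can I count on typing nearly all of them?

Change the primers before you order. A MiSeq reads only what the first PCR amplifies, and universal HA primers established on bird viruses can fail on most European pig swabs, including strong ones. The likely reason is mismatch with swine lineages, which extra depth cannot repair. Give each lineage its own pair rather than making one pair more degenerate.

1. Build separate alignments of recent Iberian and other European sequences for avian-like H1, human-like H1, pandemic H1 and H3.
2. Choose a pair for each, covering about 180–230 bases across the cleavage site. This step matters most. Match the 3′ ends closely, allow few degenerate positions, and relocate any primer that fits badly. Add your tails and check for dimers.
3. Combine all pairs in a one-step RT-PCR, with each primer at 0.2 µM.
4. Begin with 48°C for 30 minutes and 94°C for 2 minutes. Follow with 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds, ending with 68°C for 2 minutes. Adjust enzyme-specific steps for your kit.
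5. Pilot every lineage, with blanks. Gel-purify, index and sequence the products, then trim primers and compare reads with lineage references.
6. When a strong swab fails, amplify another segment. If that succeeds, examine primer fit before repeating it.

Budget on roughly 0.9 × 100 + 60 ÷ 6, or about 100 typed swabs. Those rates rest on little evidence, and tailed primers may behave differently, so replace them with your pilot's figures.

If lineage labels would suffice for some farms, start with lineage-specific multiplex RT-qPCR, which copes better with weak swabs. It can also miss mismatched variants, so sequence its strong dropouts, update the assay accordingly, and confirm that both methods agree on a subset. Fine clade assignment will need longer sequences, and future seasons will need fresh alignments.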